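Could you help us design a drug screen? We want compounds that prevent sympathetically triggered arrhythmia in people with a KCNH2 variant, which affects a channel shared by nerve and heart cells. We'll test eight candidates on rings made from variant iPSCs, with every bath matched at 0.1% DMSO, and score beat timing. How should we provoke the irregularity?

Solvent effects are the first thing most people would query, but your matched DMSO takes care of that.

The larger issue is that your mutation sits in the sender of the signal as well as its receiver. A weakness shows poorly unless the affected part is made to work. Steroid-weakened zebrafish muscle, for instance, looks intact until the larvae are warmed, probably because swimming then tears it.

Here the part that must work is the sympathetic neuron, which KCNH2 variants can make hyperactive. Bath isoprenaline skips it and can actually make mutant rings more regular, leaving your candidates nothing to prevent.

Fuse variant-carrying sympathetic organoids to the rings and give them six weeks to connect. Record a baseline, apply candidate or vehicle, and challenge with 30 µM nicotine under 100 nM atropine. Take the standard deviation of interbeat intervals over the first 30 seconds, because the response can fade. For a suppression control, try 50 µM mexiletine, since propranolol slows these tissues without preventing their irregularity.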